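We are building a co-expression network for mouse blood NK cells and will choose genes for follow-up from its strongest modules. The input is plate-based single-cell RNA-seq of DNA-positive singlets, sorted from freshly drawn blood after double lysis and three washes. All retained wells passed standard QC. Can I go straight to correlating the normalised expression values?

Red cells can slip through lysis and sorting beside leukocytes, putting globin in perhaps 40% of passing wells. Because globin takes up reads, unrelated genes can fall together and form false modules. Before correlating, average log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt for each well. Split this score at its histogram valleys, leaving it continuous if none appear, and adjust for it as a covariate. Keep well-covered NK cells. The benefit is unmeasured, so verify that your chosen modules also appear in wells lacking globin.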